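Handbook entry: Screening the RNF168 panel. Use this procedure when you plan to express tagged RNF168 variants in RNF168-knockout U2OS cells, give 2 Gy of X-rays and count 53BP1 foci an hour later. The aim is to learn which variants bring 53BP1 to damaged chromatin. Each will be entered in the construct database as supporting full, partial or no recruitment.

Score this panel by foci. Counts need support from neutral comets when they are used to rank repair, since a mutant that largely clears its foci can still do badly in a physical assay, as TDP1 H263A does in quiescent cells after camptothecin. Here the question is whether 53BP1 arrives, and the stain shows that directly.

1. Plate wild-type and empty-vector controls with the variants, to define full and absent recruitment.
2. Irradiate all lines together and keep an unirradiated coverslip of each, so that spontaneous foci can be allowed for.
3. Fix everything at one hour, because counts change with time.
4. Stain for 53BP1, the tag and γH2AX. The tag identifies expressing cells, and γH2AX locates damage signalling upstream of RNF168.
5. Compare cells with similar tag intensity, because RNF168 abundance affects recruitment.
6. Count coded images at one threshold, to keep scoring consistent.

The database entry makes no claim about remaining breaks, so comets are unnecessary. Assign each variant its recruitment class from the counts.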